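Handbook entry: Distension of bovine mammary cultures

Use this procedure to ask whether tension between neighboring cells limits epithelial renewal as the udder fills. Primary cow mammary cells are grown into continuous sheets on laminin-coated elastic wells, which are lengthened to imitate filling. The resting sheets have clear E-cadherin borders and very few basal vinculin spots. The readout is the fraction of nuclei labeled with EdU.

A stretched substrate loads matrix contacts along with junctions, and even inconspicuous contacts can activate focal adhesion kinase (FAK). Its growth signal can offset junctional inhibition, making responsive cultures look indifferent.

1. Keep cells confluent for about 40 hours in normal calcium so that junctions mature.
2. Assign static and stretched wells to vehicle, FAK inhibitor, inhibitor with control knockdown, and inhibitor with α-catenin knockdown. Knockdowns need the drug because otherwise there may be no effect to remove.
3. Give inhibitor groups PF-573228, initially 10 µM, two hours ahead and throughout, so that FAK is blocked whenever load is present.
4. Hold 20% stretch for six hours, then two more with 10 µM EdU, to label cells under load.
5. Image basal phospho-FAK Tyr925 in spare wells to verify that stretch raises it and the drug prevents this.
6. Compare log stretched-to-static EdU ratios across four or more experiments. A decrease exposed by inhibitor and lost with α-catenin knockdown supports a junctional brake.

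Findings differ among laboratories, so establish both FAK activation and the direction of the growth response in bovine cells.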